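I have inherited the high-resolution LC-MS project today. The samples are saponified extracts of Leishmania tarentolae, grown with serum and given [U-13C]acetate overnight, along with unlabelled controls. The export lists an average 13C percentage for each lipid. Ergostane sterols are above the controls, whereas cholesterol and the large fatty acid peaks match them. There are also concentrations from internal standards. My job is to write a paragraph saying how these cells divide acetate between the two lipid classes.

An excess 13C percentage is approximately tracer carbon divided by all the carbon in the pool, and it sits on a natural background of about 1%. Changing the spectrometer does not change that. Serum may supply much of those large fatty acid peaks, so I cannot assume they received more acetate. A tenfold larger pool would show a tenth of the excess for equal incorporation.

1. I will calculate pool carbon from the concentrations and divide it into an independent estimate of tracer carbon incorporated. If the predicted excess approaches my control scatter, I need 14C, which has negligible natural background.
2. I will incubate about 10^8 cells for 16 hours in 5 ml containing 4 mM acetate and 10 µCi of [1-14C]acetate, keeping glucose, threonine and leucine constant.
3. I will extract the lipids and transesterify them in methanol and sulfuric acid (40:1) at 80°C for an hour. Then I will separate methyl esters from sterols by thin-layer chromatography and count each band.
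4. I will divide band dpm by the medium's dpm per nmol of total acetate, nominally 1,110, and normalise to hours and cell number. This gives retained label, omitting other precursors and carbon lost along the way.
5. I will plot each sterol separately from parallel 13C cultures. Imported cholesterol should stay unlabelled, while endogenous sterols confirm uptake.
6. I will multiply the smallest detectable fatty acid excess by pool carbon, halve it to get acetate units and express it per hour and cell number. This is only an upper bound to compare with the radiolabel rate.

Dilution remains an untested explanation here. If the radiolabel rate exceeds that bound, something else contributes. Delipidated serum, longer labelling or closer isotopologue analysis might reveal enrichment. For now, my paragraph will say that fatty acid labelling is below detection and the split is unknown.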